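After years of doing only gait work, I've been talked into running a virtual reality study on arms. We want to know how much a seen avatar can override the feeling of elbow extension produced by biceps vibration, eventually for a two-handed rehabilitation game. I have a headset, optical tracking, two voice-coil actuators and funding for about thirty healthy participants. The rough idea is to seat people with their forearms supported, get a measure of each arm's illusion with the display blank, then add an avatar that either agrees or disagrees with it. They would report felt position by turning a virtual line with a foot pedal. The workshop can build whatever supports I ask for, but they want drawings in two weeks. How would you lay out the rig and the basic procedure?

I'd build two independent arm supports that swivel about the shoulder and lock from straight ahead to about 90° outwards. With the forearms parallel, vibrating one biceps can weaken the other arm's illusion by roughly a fifth, probably because the brain compares their signals, and this could masquerade as an avatar effect. Turning one forearm fully out at the same elevation should reduce that.

1. Specify adjustable, padded troughs on separate stands, with elbow hinges locking around 60° of flexion, tendon access and clear camera views. Mock them up in plywood first.
2. Strap each actuator over the distal biceps tendon. Start at 80 Hz and 0.5–1 mm for 20 seconds, with a brief flexor contraction beforehand and a minute's rest afterwards, or longer if the baseline hasn't recovered.
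3. With only the response line visible, measure no-vibration, left, right and bilateral trials, four times each. Randomise the line's starting angle.
4. In a second session, show an avatar that extends, stays still or flexes, scaled to each person's illusion for that posture and vibration condition. Include avatar-only trials, and hide the avatar before responses so people can't simply copy it.

Pilot four people with arms parallel and apart, including avatar trials, since the interaction may differ with arms in view. Use apart if you need independent arms, or parallel with bilateral baselines if that is the game's posture. Screen volunteers first, since some feel little illusion, and check that vibration doesn't shake the tracking markers.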